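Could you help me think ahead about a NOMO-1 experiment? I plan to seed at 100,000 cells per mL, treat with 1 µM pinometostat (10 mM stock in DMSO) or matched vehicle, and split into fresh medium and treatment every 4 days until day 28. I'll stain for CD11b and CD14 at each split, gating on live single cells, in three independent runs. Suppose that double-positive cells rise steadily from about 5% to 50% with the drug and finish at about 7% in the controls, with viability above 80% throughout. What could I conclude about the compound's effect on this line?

The natural reading is that pinometostat drives NOMO-1 cells towards a monocytic phenotype. A gradual rise over weeks fits DOT1L inhibition in this KMT2A-rearranged line, since H3K79 methylation is lost slowly as cells divide. With viability above 80% and gating on live singlets, staining artefacts from dead cells or doublets are unlikely to explain it.

You might wonder about four weeks in DMSO, which can itself differentiate some myeloid lines. That generally takes around 1%, however, and your 1:10,000 dilution gives 0.01%, roughly a hundredfold less. Your controls also receive the same solvent for the same time and move only from 5% to 7%, so it cannot account for a rise to 50%.

The straightforward reading therefore holds. If the three runs agree, you can conclude that 1 µM pinometostat progressively increases the CD11b/CD14 double-positive fraction, to about seven times the vehicle level by day 28, consistent with monocytic differentiation in a largely viable culture.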